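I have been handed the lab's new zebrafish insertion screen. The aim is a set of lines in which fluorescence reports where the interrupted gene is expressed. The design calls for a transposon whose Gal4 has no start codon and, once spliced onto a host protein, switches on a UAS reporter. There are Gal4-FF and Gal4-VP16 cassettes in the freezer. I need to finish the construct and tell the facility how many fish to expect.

My instinct is to take Gal4-FF, because too much Gal4-VP16 harms embryos. But how much will I actually make? The host gene sets the supply, and every molecule drags a fusion partner. A weakened activator could well stay below detection, leaving me with no lines after months of feeding fish. Meanwhile, overt toxicity has not been apparent even in bright Gal4-VP16 trap lines. So I will build with Gal4-VP16.

That preference rests on a single backbone, and the explanation is an inference, so I can check it cheaply. Each construct goes into embryos at about 25 pg, with or without 25 pg of transposase mRNA. On day three I will image everything at one exposure. I want darkness without transposase. With it, I want fluorescent cells almost everywhere in the clutch, and strong or broad expression in 20–30% of embryos. If Gal4-FF looks fainter, it gets no tank space.

I will raise only that brightest fraction and request about seven founders for each line we want. A line counts once it also activates a UAS tester of another color.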